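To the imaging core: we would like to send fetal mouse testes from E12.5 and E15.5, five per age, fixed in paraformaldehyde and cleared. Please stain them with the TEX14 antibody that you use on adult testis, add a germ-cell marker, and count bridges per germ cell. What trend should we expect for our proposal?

Your request takes a reagent proven on a mature structure and asks it to count young ones as well. Variants without the recognised feature give no signal, however abundant they are. Cell biologists meet this with antithrombin, which detects only certain 3-O-sulfated sugars and can stop binding while most of them remain.

If young testis bridges lack TEX14, your early count will be low, and you could describe a rise in connectivity that never occurs. We cannot promise that trend or its size, because the timing we know comes from ovaries. There, TEX14 is recruited gradually, appearing on about half of RacGAP-positive bridges at E12.5 and roughly nine in ten at E14.5.

We suggest adding RacGAP to both ages and imaging at 0.5 µm steps or finer. We would count its rings between germ cells without viewing TEX14, then score each for TEX14, patches included. A lag should show as a smaller positive share at E12.5. Use the RacGAP count for connectivity and the TEX14 share for maturation.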